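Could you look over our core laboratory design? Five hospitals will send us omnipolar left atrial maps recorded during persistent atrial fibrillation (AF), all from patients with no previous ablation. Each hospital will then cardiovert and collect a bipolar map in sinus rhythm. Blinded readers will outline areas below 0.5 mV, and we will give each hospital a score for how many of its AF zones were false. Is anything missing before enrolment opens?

Have every hospital collect bipolar references paced at 600 ms and then 250 ms, from one site with unchanged settings, confirming 1:1 capture and watching blood pressure. Sinus rhythm lets rate-sensitive tissue regain its voltage, so your score would penalise hospitals for zones that would mostly reappear at a fast rate.

Ask readers to score AF zones as fixed (low at 600 ms), functional (low only at 250 ms) or unconfirmed (normal at both). Credit the first two as reproduced. If a submission lacks the fast map, its vanished zones are indeterminate.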